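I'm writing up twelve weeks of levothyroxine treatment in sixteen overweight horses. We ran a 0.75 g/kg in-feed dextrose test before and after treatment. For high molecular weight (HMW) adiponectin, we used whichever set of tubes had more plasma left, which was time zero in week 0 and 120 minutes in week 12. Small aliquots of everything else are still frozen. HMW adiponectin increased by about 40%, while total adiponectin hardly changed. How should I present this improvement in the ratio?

Hold off on calling it an improvement, because the test meal alone can produce this pattern. Two hours after dextrose, HMW adiponectin may be some 20–50% higher with the total unchanged, and only your final samples had that exposure.

First, thaw the week 12 time-zero aliquots and assay both forms alongside the week 0 time-zero plasma. Confirm that hay and concentrates were withheld for at least three hours on both occasions. Recalculate each horse's change in concentration and ratio from those samples. This is the comparison to publish.

Next, subtract each horse's week 12 pre-meal HMW value from its 120-minute value. Run a Wilcoxon signed-rank test on those differences and set their size beside your apparent treatment gain. That shows how much the meal contributed.

If the aliquots are too small, resample at rest while the horses are still on treatment. Failing that, state that drug and sampling effects cannot be separated. Please don't deduct a standard percentage, as individual responses vary too widely. At future visits, reserve adiponectin plasma before the bucket goes in.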